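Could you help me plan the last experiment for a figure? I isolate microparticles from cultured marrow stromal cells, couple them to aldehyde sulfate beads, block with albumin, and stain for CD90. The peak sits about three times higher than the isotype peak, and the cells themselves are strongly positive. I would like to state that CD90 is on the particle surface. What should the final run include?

Above all, include microparticles from cells you have confirmed are CD90-negative, ideally of several types. Anti-CD90 can adhere to particles without CD90 more strongly than your isotype does, so your shift is not yet interpretable. Prepare everything identically without serum, and use equal particle amounts with one filtered, titrated antibody mix. Add CD41 on platelet microparticles as a positive control.

Also stain blocked beads that carry no particles, since blocking works in some labs and fails in others. If they stay bright, try staining before coupling. Incubate about 15 µg of particle protein with antibody in 100 µl for 15 minutes, then wash for an hour at 20,000 × g. Resuspend in 1 ml, couple to 1 µl of beads overnight at 4°C, and wash at 300 × g. Take antibody alone through the same steps. Keep the negative particles whichever order you use, because prestaining can still give false CD90 signals.

Finally, subtract their fluorescence from that of your stromal particles. Make the claim only if the difference repeatedly exceeds the scatter among negative preparations.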